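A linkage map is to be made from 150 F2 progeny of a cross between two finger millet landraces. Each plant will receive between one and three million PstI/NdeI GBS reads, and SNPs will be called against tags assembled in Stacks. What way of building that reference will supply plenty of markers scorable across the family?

At these depths, cstacks loses shared tags from some finger millet PstI/NdeI libraries, so another merger is needed. Each plant contributes one consensus per locus, and those consensuses resemble one another as reads do. Hence ustacks can cluster them from a pooled, plant-labelled FASTQ, with -m 1 admitting single copies. Doing so abolishes the depth-related decline.

The labels then identify tags present in half the family. Because closely matching tags conceal SNPs, each blastn group at 98% identity or more must become one entry. Align the F2 reads to that collapsed set.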